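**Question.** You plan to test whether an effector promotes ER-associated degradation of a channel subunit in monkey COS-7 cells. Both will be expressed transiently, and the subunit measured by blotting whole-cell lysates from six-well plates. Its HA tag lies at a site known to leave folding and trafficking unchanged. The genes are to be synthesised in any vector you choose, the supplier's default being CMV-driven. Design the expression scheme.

**Model answer.** The familiar worry is that tagging will misfold the subunit, but this tag position is known to be harmless.

More important is that an introduced protein, potentially at many times its natural level, must be processed by equipment the cell supplies. Oversupply tends to defeat normal control and make different conditions converge. In brain organoids, for example, an enzyme making the messenger cAMP is expected to change cell fate only when placed in cilia. With prolonged activation it also works from the cytosol, possibly because its product overwhelms the separation between them.

Here the subunit could be oversupplied, and the converging conditions would be those with and without effector. A true substrate would be called resistant.

In HeLa cells, CMV-driven substrate can stay largely stable although effector is plentiful and binds it, probably because the resident degradation factors saturate. Whether COS-7 cells do this must be checked. I would order the subunit under a weaker promoter, such as SFFV U3, verify its expression, and leave the effector under CMV. I would test 50 to 500 ng of subunit plasmid per well, keeping total DNA equal. A smaller surviving fraction at lower expression would reveal masking. I would fix the dose where that fraction stops falling, and titrate the effector last.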